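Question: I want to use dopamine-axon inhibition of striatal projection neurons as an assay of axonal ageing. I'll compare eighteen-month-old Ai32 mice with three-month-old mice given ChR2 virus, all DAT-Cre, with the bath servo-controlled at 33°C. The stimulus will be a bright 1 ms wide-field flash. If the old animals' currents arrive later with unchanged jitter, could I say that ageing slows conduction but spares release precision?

Best answer: Temperature is the usual worry with latency, but your controlled bath takes care of it.

What matters more is that your groups differ in the measuring tool as well as in age. A tool that contributes a constant lag raises the average and preserves the scatter, which can look convincingly like selective biological slowing.

Your old mice all have the reporter, whose presumably lower expression takes longer to fire axons. That would exaggerate any effect of age, or create one from nothing.

Later currents with similarly low jitter are exactly what Ai32 can produce at this synapse, relative to virus, with no ageing involved. Add young Ai32 mice and make the age comparison within that route, using identical flashes of about 5 mW/mm². Calculate per-cell latency and jitter from unaveraged sweeps and test each separately. Attribute to age only the delay that remains between young and old reporter animals.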